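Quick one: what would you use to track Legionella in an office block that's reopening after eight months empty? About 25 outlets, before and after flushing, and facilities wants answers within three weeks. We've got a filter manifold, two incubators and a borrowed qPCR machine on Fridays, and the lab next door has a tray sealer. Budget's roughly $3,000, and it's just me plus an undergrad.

I'd use Legiolert, provided next door's sealer is a Sealer PLUS with the Legiolert insert. It takes seven days, needs little hands-on time and counts live organisms. Allow roughly $1,500 to $2,200 for 60 to 70 tests, including controls and retests, plus a few hundred for PCR reagents, but get a quote and order now.

Collect first-draw samples in thiosulfate bottles on day 1, before anyone flushes, including the incoming main, heater, hot return and farthest outlets. Record temperature and chlorine, and wear fitted N95s. Flush on days 2 and 3, then resample at least 48 hours later, since immediate samples look misleadingly clean. Run the potable protocol at 39 ± 0.5 °C with humidity, checking first that about 55 trays will fit. You'll have both sets by about day 13, leaving just enough time for a quick retest.

Other bacteria can give false positives at one outlet even when the rest are real. On Fridays, test about five random positive wells per tray, large and small, by L. pneumophila qPCR, opening them at BSL-2. If any fail, test the remaining positives and recalculate from confirmed wells, or report that tray as unquantifiable.

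Legiolert targets only L. pneumophila. If you need other species or formal sign-off, spend the remainder sending key samples to an accredited lab for ISO 11731 culture, which is also your fallback if the sealer won't work. I'd skip qPCR on the water itself unless you need a rapid screen, because it also detects dead cells and blurs the comparison.

Agree on an action level with facilities beforehand (commonly 1,000 per liter, or 100 MPN/100 mL), and have them pencil in a disinfection contractor, since flushing alone may not be enough after eight months.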